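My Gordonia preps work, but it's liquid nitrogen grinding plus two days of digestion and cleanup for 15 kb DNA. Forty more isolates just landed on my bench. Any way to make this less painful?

Yes, if shorter DNA will do, I'd replace the grinding with brief bead beating and a column or magnetic bead cleanup. Forty isolates becomes a day or two of work. Fragments can fall well below 10 kb, which is ample for PCR or Illumina but may limit a nanopore assembly.

Harvest young cultures, since old Gordonia cells are harder to open, and use only about 20 to 40 mg of wet pellet. Wash it, resuspend in your kit's lysis buffer, and beat with 0.1 mm glass or zirconia beads, trying 15, 30 and 60 seconds at about 4 to 5 m/s. Spin down the foam, digest with RNase A and then proteinase K for 30 to 60 minutes at 56°C, and clean up the cleared supernatant. Use the shortest beating that gives enough DNA. A vortex adapter for 5 to 10 minutes will do if you have no beater.

If you need 15 kb or longer, weaken the wall and lyse enzymatically instead. Add about 1% glycine for the last few hours of growth, then treat with 10 to 20 mg/mL lysozyme at 37°C overnight. Follow with 1% SDS and 0.2 mg/mL proteinase K for one to two hours at 56°C, then a high molecular weight cleanup with wide-bore tips. It still spans two days, but takes little hands-on time and batches well. If polysaccharide makes the preps slimy, add a CTAB and chloroform step.

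Zymolyase with detergents is a same-day alternative that can release long DNA from the related Corynebacterium glutamicum, possibly because this yeast enzyme preparation also contains protease. It's unproven in Gordonia, so try it with and without enzyme. Resuspend the pellet from 25 mL of culture in 2 mL of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/mL RNase A and 2% each of SDS, Triton X-100 and Tween 80, with 30 units of Zymolyase 100T. Incubate at 50°C for 30 minutes and 37°C for 3 hours, then extract gently with phenol and chloroform and precipitate with isopropanol.

Pilot on three or four isolates, including your most stubborn, against an existing ground prep, comparing Qubit yield and fragment size. Meanwhile, grow the rest and freeze duplicate pellets as each is ready, so slow growers don't set the schedule. About 0.05% Tween 80 in the medium reduces clumping. Then process in batches of twelve and keep the mortar for the few that refuse.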